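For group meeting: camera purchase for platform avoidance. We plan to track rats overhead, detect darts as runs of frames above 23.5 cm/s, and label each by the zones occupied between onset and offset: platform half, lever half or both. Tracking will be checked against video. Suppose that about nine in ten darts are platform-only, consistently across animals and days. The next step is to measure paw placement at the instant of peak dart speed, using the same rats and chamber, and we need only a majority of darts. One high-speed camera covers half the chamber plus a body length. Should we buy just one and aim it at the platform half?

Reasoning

The decision depends on whether a platform-only label locates the moment of peak speed. If darts were labeled by destination, a rat could reach top speed near the lever and merely finish at the platform. Here, though, the label includes every zone occupied from onset to offset. The fastest frame necessarily lies within that run of frames above 23.5 cm/s, so a platform-only dart has its peak in the platform half. Any slower approach from the lever side does not change this.

A second possibility is that the events are tracking jumps, or that dropouts split long crossings into fragments that look local. Checking the tracking against video should expose both. Smoothing might shift the apparent peak slightly near the midline, but the extra body length of coverage should absorb that and keep the whole animal in view.

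The distribution could also change before the paw measurements begin. However, the rats and chamber will be the same, and the pattern is consistent across animals and days. It would have to fall from about nine in ten to half before the plan failed, and some darts spanning both halves will peak within view as well.

That leaves whether paws can be seen, because the body hides them from above and the platform may hide them from other directions. This is a matter of viewing angle, which a second camera covering the lever half would not solve.

One camera is very likely to capture peak speed for well over the required majority. Buy one and aim it at the platform half, choosing an angle that shows the paws before fixing the mount.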